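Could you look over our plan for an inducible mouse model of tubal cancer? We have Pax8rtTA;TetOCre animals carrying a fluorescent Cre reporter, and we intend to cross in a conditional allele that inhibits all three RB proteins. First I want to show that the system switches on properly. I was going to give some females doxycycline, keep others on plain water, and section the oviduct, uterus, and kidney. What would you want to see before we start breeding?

I would want to see the thymus of the mice on plain water. Your organ list follows Pax8 expression, but this line also recombines in thymic epithelium without doxycycline, even when the untreated oviduct is clean. Recombination is permanent, and losing RB family function in those cells releases E2F, raises Foxn1, and drives proliferation. The thymus can grow enough to fatally restrict breathing within roughly two months.

1. List where the driver is expressed, where it is known to leak, and where your allele could cause disease. That puts oviduct, ovary, and thymus first, with uterus and kidney second.
2. Divide age-matched reporter females into two groups, starting with about six each. Give one group 2 mg/mL doxycycline in drinking water for two weeks, and never treat the other.
3. Take the same organs from both groups. Only untreated thymus can distinguish leak from off-target activity induced by the drug.
4. Section the thymus, co-stain for keratin or EpCAM, and divide labeled epithelial cells by all epithelial cells. Thymocytes would swamp a whole-organ measurement.
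5. Assess each organ on its own. Expect oviduct labeling only after treatment, none on the ovarian surface, and thymic labeling in both groups. Published evidence for the leak is limited, so rely on your own counts for its extent.

If the thymus is labeled, pilot the actual cancer genotype with and without doxycycline. Normal thymus size in reporter mice is little reassurance, since their RB proteins still work. Watch breathing, and compare thymus weight and histology with Cre-negative littermates through your planned endpoint.

Should overgrowth appear, you can end experiments earlier, validate another driver such as an Ovgp1-based Cre, or recombine oviduct organoids in culture and transplant them into the ovarian fat pad. Reducing doxycycline will not help, because the leak occurs without it.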